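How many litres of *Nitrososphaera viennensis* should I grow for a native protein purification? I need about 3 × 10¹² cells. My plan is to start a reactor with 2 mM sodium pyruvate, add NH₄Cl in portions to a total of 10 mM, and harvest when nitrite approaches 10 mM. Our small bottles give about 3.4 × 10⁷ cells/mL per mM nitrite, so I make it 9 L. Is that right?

Expect roughly 40% fewer cells than that. With your recipe, density levels off near 2 × 10⁸ cells/mL from about 6 mM nitrite, while ammonia oxidation carries on, so nitrite overstates the harvest.

Supply 1 mol of pyruvate per 2 mol of ammonium, which means 5 mM in total. This is a workable ratio, although a lack of pyruvate has not been shown to cause the stall. Count cells alongside nitrite, especially late in the run. Budget 15 L for now, and reduce that volume when your counts justify it.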